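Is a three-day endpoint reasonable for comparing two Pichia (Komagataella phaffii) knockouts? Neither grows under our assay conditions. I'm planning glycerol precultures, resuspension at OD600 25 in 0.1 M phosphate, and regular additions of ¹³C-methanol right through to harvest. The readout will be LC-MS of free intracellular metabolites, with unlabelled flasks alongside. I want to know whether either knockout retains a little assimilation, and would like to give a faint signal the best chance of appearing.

Yes, three days suits this experiment. Non-growing K. phaffii mutants that are kept supplied with labelled methanol build up label in their free metabolites over that period, which is what you want when looking for residual activity.

There is a very similar setup where the answer would be different. When dense, resting cells get ¹³C-formate as their only carbon source, labelling rises early and has dropped by 72 hours, in spite of extra feeds. For that experiment you would harvest at about 24 hours. Your cell density and buffer match it, but you are feeding methanol, and cutting the incubation short would just give away signal.

Keep up the additions as planned, remembering that methanol evaporates from shaken flasks as well as being consumed. Handle both knockouts and their unlabelled partners identically, quench quickly, and correct for natural isotope abundance. Count a metabolite as labelled when it exceeds its control by more than replicate variation and measurement error.

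Stick with your 72-hour endpoint.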